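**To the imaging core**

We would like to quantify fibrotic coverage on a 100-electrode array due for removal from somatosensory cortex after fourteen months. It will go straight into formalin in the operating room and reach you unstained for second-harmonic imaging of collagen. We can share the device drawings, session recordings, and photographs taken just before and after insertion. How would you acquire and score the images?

**Reply**

The usual concern is tissue decay in transit, but immediate fixation takes care of that.

We are more interested in how a widely distributed material comes to stand for one kind of tissue. An identifier selects everything that bears it, so in a new setting the count may include things nobody meant to count. The G42 mouse reporter, for instance, marks fast-spiking neurons in one brain region and quite different, slower cells in another.

Our microscope will show the collagen of normal pia along with that of scar. Pia can detach during explantation and wrap tips that had been in cortex, so much of your array could be called fibrotic in error.

We will therefore tile the whole device, which you should leave uncleaned, and trace the vessels from the tip side. Please send both photographs, so that we can position the grid on the pre-insertion view and overlay the mirrored traces. Vessels following the same courses indicate native pia, although experience with this test is limited and a match doesn't exclude accompanying scar.

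For matched electrodes, send early and late recordings. Sustained large spikes would indicate that the tips penetrated and the pia moved afterwards, while poor signals would leave this undecided. We will list coverage as pial, probably fibrotic or unresolved, and keep pia out of the fibrotic total.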